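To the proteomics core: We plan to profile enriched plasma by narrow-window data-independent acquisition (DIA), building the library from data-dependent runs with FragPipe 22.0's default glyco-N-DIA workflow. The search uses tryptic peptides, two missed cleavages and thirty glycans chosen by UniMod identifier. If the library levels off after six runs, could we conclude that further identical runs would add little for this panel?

A plateau measured after a filter can mislead, because discoveries that lack the required property never register. This workflow has such a filter: it exports only glycans with UniMod identifiers. In broad plasma searches that removes nearly half the identifications, and extra runs or glycans can't bring them back. For open-ended discovery, direct DIA searching in Byonic with MS1-derived precursors goes deeper.

But the filter needs a glycan without an identifier to act on, and you chose all thirty by theirs. Every composition you can identify is eligible for export.

So yes, a plateau would mean that repeating this acquisition is finding few new glycopeptides within your panel. Build the library with the defaults, stop when it levels off, and proceed to your samples.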